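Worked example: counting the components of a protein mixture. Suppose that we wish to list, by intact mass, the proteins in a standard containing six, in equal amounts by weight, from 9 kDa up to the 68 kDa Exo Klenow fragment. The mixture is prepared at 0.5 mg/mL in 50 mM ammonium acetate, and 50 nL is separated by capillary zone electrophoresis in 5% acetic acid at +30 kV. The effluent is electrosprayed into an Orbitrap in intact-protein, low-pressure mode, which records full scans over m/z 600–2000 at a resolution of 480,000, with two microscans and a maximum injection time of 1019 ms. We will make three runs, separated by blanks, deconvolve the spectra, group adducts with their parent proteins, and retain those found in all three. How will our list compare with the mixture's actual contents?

Equal weights do not give equal signals. Each protein contributes about 4 ng, which is roughly 460 fmol at 9 kDa but only 60 fmol at 68 kDa, and the larger protein is divided among more charge states and isotope peaks. That handicap alone would probably be tolerable.

The resolution setting makes it much worse. A resolution of 480,000 requires a transient of about one second. Large, highly charged ions lose coherence through gas collisions well before that, and their closely spaced isotopes produce only brief, widely separated beats. Small proteins therefore give sharp, resolved envelopes, while the largest give weak, unresolved signals that isotope-based deconvolution rejects. Low-pressure mode helps but is unlikely to rescue 68 kDa with two microscans across a narrow electrophoretic peak. Blanks and repetition cannot cancel this bias, because it recurs in every run.

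The list will most likely recover only four or five of the six proteins, missing Exo Klenow and possibly any component near 50 kDa. Reproducible truncated or modified forms may add entries, so even a total of six would not establish completeness. Additional runs at a resolution of about 7,500 to 15,000, with more microscans and charge-envelope deconvolution, should recover the heavy proteins by average mass.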